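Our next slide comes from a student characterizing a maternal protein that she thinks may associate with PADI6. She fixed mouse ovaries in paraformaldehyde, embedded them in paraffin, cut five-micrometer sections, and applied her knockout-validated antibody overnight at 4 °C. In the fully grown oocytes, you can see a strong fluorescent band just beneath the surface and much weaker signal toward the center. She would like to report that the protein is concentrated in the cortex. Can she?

She should measure the band and report it as cortical enrichment, keeping her overnight incubation.

Recall when a picture like this misleads us. If oocytes are fixed in paraformaldehyde and stained whole, lattice proteins such as PADI6 and MATER can form a false ring during a night in antibody, or even a night in buffer beforehand. The likely explanation, still unproven, is that incompletely fixed protein shifts. For those specimens, we stain promptly for one hour at room temperature. Laboratories do not all see the effect, so if you work with intact cells, check whether an overnight wait strengthens the rim in your hands.

Now look at what she put her antibody on. It was a paraffin section. The tissue had been embedded and sliced open, leaving center and edge equally exposed. This is the very preparation we would request to verify a ring seen in an intact oocyte, so she has no reason to shorten her stain.

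Her analysis is therefore the ordinary one. First, she selects well-preserved oocytes cut near their middle, since a grazing cut contains mostly cortex. Second, she images them at constant settings with no saturated pixels. Third, she examines her routine no-primary slide for background and uses the transmitted-light image to make sure the band lies inside the oocyte rather than in the zona pellucida. Fourth, she subtracts background, draws profiles across each cell, and divides the mean intensity of the cortex by that of the interior, omitting the nucleus. Finally, she repeats the measurement in ovaries from several mice and summarizes it by animal.

If the ratios lie consistently above one, she can write that the protein is enriched in the cortex at this stage. Whether it associates with PADI6 is a question for a separate experiment.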